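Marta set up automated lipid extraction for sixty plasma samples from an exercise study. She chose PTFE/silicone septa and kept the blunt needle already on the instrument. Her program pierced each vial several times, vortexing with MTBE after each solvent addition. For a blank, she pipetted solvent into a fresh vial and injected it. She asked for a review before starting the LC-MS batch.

Choosing a resealing septum is customary, but here repeated punctures break its PTFE face and vortexed MTBE leaches the silicone backing. The polysiloxanes released can suppress lipid ions, and Marta's blank bypasses the steps that release them.

She should switch to unbacked PTFE discs, expecting around a hundredfold drop in those peaks. She also needs a conical side-port needle, since her blunt one can core discs. Although the discs do not reseal, they serve well with prompt handling at about 4°C. Her new blanks should undergo every puncture and vortex.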